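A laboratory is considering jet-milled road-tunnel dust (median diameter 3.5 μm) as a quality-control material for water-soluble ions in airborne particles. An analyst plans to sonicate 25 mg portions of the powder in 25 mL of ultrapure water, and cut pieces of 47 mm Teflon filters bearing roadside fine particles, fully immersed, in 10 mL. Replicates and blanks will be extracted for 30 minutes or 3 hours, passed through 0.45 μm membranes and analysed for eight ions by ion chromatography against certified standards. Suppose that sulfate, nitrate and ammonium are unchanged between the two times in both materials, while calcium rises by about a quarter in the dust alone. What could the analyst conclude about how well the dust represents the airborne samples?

An ion in ammonium sulfate or ammonium nitrate enters solution almost as soon as water reaches it. It has finished dissolving well before 30 minutes and simply waits for filtration. Calcium in a grain of carbonate or cement has a slower history, leaving the surface gradually as the bath warms and carbon dioxide enters, and continuing until the membrane removes the grain. Tunnel dust is likely to be rich in such grains, and milling does not turn them into readily soluble salts.

One concern is that a loose grain experiences a different extraction from one held on Teflon. To explain the result, that difference would have to delay about a fifth of the three-hour calcium beyond 30 minutes. Yet freely suspended grains have, if anything, better access to water, so the loose form should hasten dissolution. The filters are immersed, and the steady sulfate, nitrate and ammonium give no sign of slow wetting in either material. The mounting is therefore an unlikely cause.

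The surrounding solution matters more. The dust is at 1 mg/mL, probably ten or more times the filter loading, so a carbonate grain may approach saturation and then dissolve further as carbon dioxide arrives. This could contribute appreciably to the rise, and a run with tenfold less dust would show how much. It would affect the explanation, but the mismatch under the proposed procedure would remain.

The analyst could conclude that the dust represents the airborne samples in extraction-time behaviour for sulfate, nitrate and ammonium, with 30 minutes sufficient, but does not represent them for calcium under these conditions. Its water-soluble calcium is an operational value, usable for quality control only with a fixed time, temperature and solid-to-water ratio and prompt filtration. The rise is no reason to extend the filter extractions, and the other four ions must be judged on their own results.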